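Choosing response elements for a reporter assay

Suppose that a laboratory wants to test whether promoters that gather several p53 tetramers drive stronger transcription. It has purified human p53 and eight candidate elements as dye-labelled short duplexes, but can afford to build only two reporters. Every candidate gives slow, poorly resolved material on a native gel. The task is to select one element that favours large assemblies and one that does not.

The choice requires sizing the DNA-bearing assemblies, which these shifts cannot do. Treat each binding reaction with 0.025% glutaraldehyde for 20 minutes and separate it, unheated, by SDS-PAGE at 4°C. Despite reacting poorly with the fixative, the duplex travels with p53, appearing at the tetramer (about 260 kDa) and its multiples. Image the dye before staining the protein, and calculate R = double-tetramer dye / single-tetramer dye. Choose the elements with the highest and lowest R, expecting roughly 0.6 for a good site and 0.25 or less for nonspecific DNA. R does not measure affinity.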